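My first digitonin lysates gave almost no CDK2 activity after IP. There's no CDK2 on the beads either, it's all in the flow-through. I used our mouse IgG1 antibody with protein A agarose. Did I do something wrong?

The likely problem is the beads, and it's easily fixed. Mouse IgG1 binds protein A weakly in ordinary lysis buffers, so the antibody probably stayed in the flow-through along with your CDK2. Switch to protein G. With no CDK2 on the beads you'd expect no activity, so there's no reason to change the digitonin yet.

For the repeat, add about 2 µg of antibody to 200 to 500 µg of lysate for two hours at 4 °C, then 15 to 20 µl of packed protein G beads for another hour. Wash three times in buffer containing 0.1% digitonin and twice in kinase buffer. Protein A/G or anti-mouse IgG beads also work. If you only have protein A, coat it first with rabbit anti-mouse IgG as a bridge.

Include an isotype control, and blot equivalent fractions of input, flow-through and beads before running the assay. CDK2 runs at about 34 kDa, fairly near the light chain, so a rabbit antibody gives a cleaner blot. If you kept the flow-through cold, you can add protein G straight to it, since the antibody should still be there. That tests the explanation in an afternoon, though I'd use fresh lysate for activity measurements. Little or no heavy chain at 50 kDa in the bead lane of your existing membrane would point the same way.

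If protein G captures the antibody but CDK2 still flows through, the antibody may not recognise the native protein. Check that it is validated for IP, and compare digitonin with a standard NP-40 lysate in case the epitope is masked. Failing that, use an antibody validated for CDK2 kinase assays, or pull down cyclin E or cyclin A, remembering that cyclin A also brings down CDK1.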